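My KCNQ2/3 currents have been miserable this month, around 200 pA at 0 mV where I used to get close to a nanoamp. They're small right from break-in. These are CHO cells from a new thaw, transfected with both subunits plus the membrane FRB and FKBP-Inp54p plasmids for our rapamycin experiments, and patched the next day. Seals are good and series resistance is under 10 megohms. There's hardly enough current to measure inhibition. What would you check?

I'd first suspect that FKBP-Inp54p is lowering PI(4,5)P2 before you add rapamycin. At high expression, the cytosolic enzyme reaches the membrane often enough to suppress KCNQ2/3, which would fit currents that are small from break-in. The next candidates are poor channel expression, with four plasmids sharing one transfection, and the new thaw itself.

One transfection should separate these. Keep channel DNA and total DNA constant, and compare your full mix with one in which Inp54p is replaced by a phosphatase-dead version or FKBP alone. Add a third dish with channels plus empty vector. Patch five or six similarly fluorescent cells from each and compare current densities.

If removing the active enzyme restores the current, cut its DNA three to fivefold and choose cells with modest phosphatase fluorescence, since the brightest are likely to be the most depleted. Also look at where the enzyme sits before treatment. It should be cytosolic, and a rim suggests rapamycin carryover. Rapamycin clings to tubing and chambers, so replace the lines, clean the chamber with ethanol and use a fresh coverslip after every application.

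If only the channels-only dish looks good, the other constructs are probably competing for expression. Give the channels a larger share of the DNA and wait 36 to 48 hours. If all three are poor, try that longer wait, then compare another vial of cells and check any new channel preps, because losing either subunit greatly reduces the current. Give fresh cells two or three passages before use, and test for mycoplasma. It's also worth applying 10 µM XE991 at the end of a recording to see how much of the 200 pA is really KCNQ.

If you can't find an Inp54p dose that spares the baseline yet responds to rapamycin, Dr-VSP is a good fallback. It has little activity at negative holding potentials and depletes PI(4,5)P2 reversibly with a second or two at +100 mV.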